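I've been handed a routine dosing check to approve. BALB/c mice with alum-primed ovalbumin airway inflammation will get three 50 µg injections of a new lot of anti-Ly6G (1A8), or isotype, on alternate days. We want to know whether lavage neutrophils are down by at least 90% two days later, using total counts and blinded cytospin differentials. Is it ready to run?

One surface protein decides what gets removed here, and such proteins often have more owners than their validation revealed. I remember that a genetic driver selective for Merkel touch cells in skin labels other cells in the mouth, whose responses get misassigned. Similarly, eosinophils in allergic lungs can carry Ly6G and dwindle under 1A8, probably by direct depletion, so a changed lung outcome can't simply be ascribed to neutrophils.

That may well happen in these mice. But it misleads only when I attribute an effect, and this job asks only how many neutrophils remain. They are recognised by morphology, and multiplying their fraction by the total gives an absolute number, however many eosinophils vanish. I'll approve it unchanged, and calculate percent loss as 100 × (1 − treated count / isotype count).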